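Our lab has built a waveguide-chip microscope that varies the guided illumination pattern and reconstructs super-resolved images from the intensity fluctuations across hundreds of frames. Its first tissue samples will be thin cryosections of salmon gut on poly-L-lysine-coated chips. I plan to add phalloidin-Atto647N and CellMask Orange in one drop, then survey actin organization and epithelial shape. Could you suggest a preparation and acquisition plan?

Split that drop into two, and use consecutive sections on separate chips. Your instrument still excites from the waveguide surface, where phalloidin paired with CellMask leaves compact bright deposits. These will fluctuate with the illumination just as real actin does, so reconstruction will not remove them. Changing to Atto565 leaves the pairing, and the problem, in place.

Wash out the pickup medium in PBS at 37 °C for three rounds of 10 minutes. Allow 15 minutes at room temperature for phalloidin (1:100 in PBS) on the first chip and CellMask (1:2,000 in PBS) on the second. After two 5-minute washes, mark nuclei on both with Sytox Green (1:500, 10 minutes), wash twice and mount. The nuclei let you match regions, although fine colocalization is out of reach.

Membrane dye adheres to the chip as well. Bleach through the waveguide until the tissue-free background is steady, then begin the membrane stack.

The deposits are not well characterized, so inspect raw actin frames for clean bare waveguide and a recognizable brush border before reconstructing.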